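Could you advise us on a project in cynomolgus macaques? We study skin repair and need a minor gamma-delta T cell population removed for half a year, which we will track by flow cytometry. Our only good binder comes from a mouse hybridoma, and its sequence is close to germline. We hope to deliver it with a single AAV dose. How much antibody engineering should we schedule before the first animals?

Schedule only a constant-region swap, then a pilot. Mouse variable domains can support months of depletion, and the frequent rejection of heavily mutated HIV antibodies may exaggerate your risk. Put your unaltered domains on macaque IgG1 with half-life-extending LS substitutions, include three miR-142 target sites, and give AAV9 intramuscularly without immunosuppressants, which would disturb your T cells. Support comes from just one antibody in rhesus, so verify durability in your species. Reserve framework grafting, which can weaken binding, for rising anti-drug antibodies accompanied by collapsing serum levels and returning cells.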